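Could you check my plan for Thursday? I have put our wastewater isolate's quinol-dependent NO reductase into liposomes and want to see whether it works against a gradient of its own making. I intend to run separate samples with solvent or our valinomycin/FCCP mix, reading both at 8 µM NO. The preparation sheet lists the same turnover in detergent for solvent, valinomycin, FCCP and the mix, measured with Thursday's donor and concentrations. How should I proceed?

Go ahead with your mix. Valinomycin causes trouble when it inhibits the reductase directly, offsetting the acceleration from uncoupling, and that calls for a non-inhibitory protonophore alone. Your preparation sheet shows that neither compound slows this enzyme where no gradient can form, so that concern does not apply.

Run the samples as planned, and divide the slope with the mix by the slope with solvent, both at 8 µM NO. No correction is needed. A ratio reproducibly above 1 indicates an opposing gradient, which you can attribute to the enzyme after routine donor controls.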